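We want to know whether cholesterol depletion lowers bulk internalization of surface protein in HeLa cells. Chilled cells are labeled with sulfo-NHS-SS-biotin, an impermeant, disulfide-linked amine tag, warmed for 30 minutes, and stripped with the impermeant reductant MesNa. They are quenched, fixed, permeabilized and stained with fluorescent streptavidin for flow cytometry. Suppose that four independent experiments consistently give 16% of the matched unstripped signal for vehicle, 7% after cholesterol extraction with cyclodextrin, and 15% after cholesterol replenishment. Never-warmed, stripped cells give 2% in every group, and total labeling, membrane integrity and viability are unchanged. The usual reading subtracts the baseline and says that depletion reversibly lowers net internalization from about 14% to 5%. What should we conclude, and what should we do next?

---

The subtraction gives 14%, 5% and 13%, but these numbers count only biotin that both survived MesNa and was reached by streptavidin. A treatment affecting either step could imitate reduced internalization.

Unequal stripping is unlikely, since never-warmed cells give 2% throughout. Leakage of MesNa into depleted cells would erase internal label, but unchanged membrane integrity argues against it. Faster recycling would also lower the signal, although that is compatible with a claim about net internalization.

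As for streptavidin access, every group is fixed and permeabilized before staining, and nothing reported suggests that this routine step failed.

The remaining question is whether label left on the surface distorts the comparison. It makes up two of the seven points in depleted cells, which would matter if the labeled proteins were being captured and identified individually. Flow cytometry, however, reports a summed signal, and the never-warmed cells measure the background in that sum directly. Since it is 2% in every group, it cannot create a nine-point gap, and subtraction deals with it. Harsher stripping or masking would add nothing to the conclusion.

The usual reading should therefore be accepted. Cholesterol depletion lowers net internalization over 30 minutes from about 14% to 5%, and replenishment restores it to about 13%. The rescue ties the effect to cholesterol, and four consistent experiments make chance an unlikely explanation.

The next step is to report this and run a time course, for example at 2, 5, 10 and 30 minutes, to begin separating slower entry from faster return to the surface. Stripping efficiency differs between labs, so each new run should keep its never-warmed, stripped sample to check that the baseline stays small and equal.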